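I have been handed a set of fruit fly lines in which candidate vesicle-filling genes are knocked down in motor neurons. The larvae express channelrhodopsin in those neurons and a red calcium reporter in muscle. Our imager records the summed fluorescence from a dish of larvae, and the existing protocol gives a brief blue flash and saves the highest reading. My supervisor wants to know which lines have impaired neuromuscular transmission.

The highest reading worries me. In pooled C. elegans, severe loading or priming defects can give an ordinary peak, probably because the muscle grows more excitable. The defect emerges under prolonged drive, presumably as usable vesicles run out. Fly junctions use glutamate and may behave differently, so I need a pilot with normal larvae and a known release mutant.

1. I will keep larval number and stage consistent and run at least three independent replicates. Worm assays use about 1,000 animals per well, but I must find a suitable number for flies.
2. Most importantly, I will record a baseline and then leave the blue light on for about two minutes. Normal worm pools peak within 20 seconds and decline over the next 100. I will adjust the duration using my own pools, since single animals may run much faster.
3. I will subtract the fluorescence offset caused by the light and check that larvae reared without added retinal give flat traces.
4. I will scale each trace to its own maximum, using N(t) = ΔF(t)/ΔF(peak).
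5. I will plot knockdown minus control N(t). Negative values after the peak would indicate extra fatigue.
6. I will score mean N(t) late in the recording, trying 90–120 seconds first. After moving the window to where the pilot controls separate best relative to their scatter, I will fix it and measure how far each line falls below control.

This score is untested, so it must also separate a fresh batch of controls. I will keep peak height and time to peak beside it, because a weak or late response can look sustained after scaling, and the score misses changes in amplitude alone.

Knockdowns usually have milder effects than mutations, so a normal score will not clear a gene. Nor will early fading prove a filling defect, since faulty recycling can look similar. Promising lines will need electrophysiology.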